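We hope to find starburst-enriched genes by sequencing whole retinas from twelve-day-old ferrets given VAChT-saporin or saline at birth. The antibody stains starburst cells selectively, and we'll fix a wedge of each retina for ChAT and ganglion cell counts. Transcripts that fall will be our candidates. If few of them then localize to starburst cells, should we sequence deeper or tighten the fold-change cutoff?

Both options assume that only one population was subtracted. Yet what a toxin removes from living tissue depends on uptake and vulnerability, which its antibody's staining pattern does not measure. Any other class that dies takes its transcripts with it. Genes from a heavily depleted bystander would rank near the top of your list, survive a stricter cutoff and only gain significance with more reads.

There is a specific candidate here. In ferret kits injected somewhat later than yours, this immunotoxin can destroy horizontal cells on the same scale as starburst cells, though most ganglion cells remain and photoreceptors appear intact. Why it does so is unknown.

Your next step should be to section those wedges vertically and inspect the whole depth. Add calretinin, count horizontal cells separately at matched eccentricity, and compare their proportional loss with that of ChAT-positive cells. Check a deficit with calbindin, since lower expression can imitate death. If both classes are depleted, describe the list as treatment-sensitive genes, and assign each to a cell type only by independent localization in untreated retina.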